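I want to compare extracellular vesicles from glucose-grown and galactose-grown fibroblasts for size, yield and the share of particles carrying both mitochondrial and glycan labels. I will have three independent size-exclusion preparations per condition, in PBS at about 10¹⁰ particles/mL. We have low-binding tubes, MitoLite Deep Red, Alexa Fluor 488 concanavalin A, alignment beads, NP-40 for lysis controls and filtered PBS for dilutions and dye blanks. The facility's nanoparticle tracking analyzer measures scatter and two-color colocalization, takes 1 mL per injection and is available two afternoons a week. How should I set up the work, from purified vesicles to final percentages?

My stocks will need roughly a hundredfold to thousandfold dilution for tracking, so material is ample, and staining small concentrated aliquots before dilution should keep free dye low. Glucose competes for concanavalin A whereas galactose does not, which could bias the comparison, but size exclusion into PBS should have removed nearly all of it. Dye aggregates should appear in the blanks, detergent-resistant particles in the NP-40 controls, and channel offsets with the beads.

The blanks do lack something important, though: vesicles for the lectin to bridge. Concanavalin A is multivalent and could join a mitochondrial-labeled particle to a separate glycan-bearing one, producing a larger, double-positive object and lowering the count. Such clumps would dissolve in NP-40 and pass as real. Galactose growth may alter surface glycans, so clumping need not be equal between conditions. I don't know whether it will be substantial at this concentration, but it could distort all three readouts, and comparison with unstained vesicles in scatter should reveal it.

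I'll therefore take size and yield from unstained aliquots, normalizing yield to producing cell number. Scatter leaves another question open, though. If lectin coats a vesicle, will I still detect the MitoLite I would have seen without it? General principles only make interference a possibility. It took experimental testing of these dyes to learn that mixing them together can leave almost no MitoLite-positive particles, whereas adding the lectin later usually retains most. The cause is unsettled, and the evidence covers few vesicle sources.

My protocol will be MitoLite first, for roughly an hour in darkness, then concanavalin A for a second hour, with dilution to 1 mL just before reading. On the first afternoon, I'll split one preparation per condition into unstained, single-stained and sequentially stained aliquots. I'll choose a lectin dose that keeps each channel's positive fraction near its single-stain value and leaves scatter size and count unchanged. Later sessions will each pair a glucose and a galactose preparation, with beads, blanks and lysis controls. I'll report blank-corrected double positives as a percentage of scatter particles, giving three values per condition.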